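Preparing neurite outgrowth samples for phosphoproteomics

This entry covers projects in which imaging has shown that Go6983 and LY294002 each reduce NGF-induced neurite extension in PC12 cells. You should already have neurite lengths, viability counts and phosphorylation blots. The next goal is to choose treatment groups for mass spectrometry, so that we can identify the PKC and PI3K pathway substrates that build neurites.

Two inhibitors with different labels can stop outgrowth through one shared off-target. These two reportedly affect L-type calcium channels, which PC12 cells express. Your existing controls cannot exclude that route, and mass spectrometry could return real kinase substrates irrelevant to neurites. Settle the targets before booking the instrument.

1. Repeat the imaging with unrelated inhibitors, including wortmannin at no more than 1 µM and a PKC pseudosubstrate. Different chemistry makes shared off-targets less likely.
2. Refresh wortmannin and check both pathways by blot throughout, because a decayed drug gives a meaningless negative.
3. Titrate nifedipine and diltiazem, with and without NGF, to test the channel directly. High doses have other targets, so verify any block by channel knockdown and check whether the kinase drugs lower calcium influx.
4. Try activators such as PMA alone. This probes sufficiency, although PMA leaves atypical PKCs untested.
5. Design the substrate search around kinases supported by independent perturbations. If outgrowth survives verified inhibition by the second compound, the first probably acted elsewhere and would misdirect the search.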